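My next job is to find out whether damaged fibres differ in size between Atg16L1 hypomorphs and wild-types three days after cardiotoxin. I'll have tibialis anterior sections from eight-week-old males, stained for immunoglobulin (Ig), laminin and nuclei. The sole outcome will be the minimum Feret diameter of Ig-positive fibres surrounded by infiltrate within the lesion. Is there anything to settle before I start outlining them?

Ig would be a doubtful marker of death if I were totalling necrosis across these mutant sections. Judging from images alone, hypomorphs have widespread Ig uptake in normal-looking fibres outside the lesion at day 3, and those fibres appear to recover.

But my measurement covers only fibres within the infiltrated lesion, where damaged fibres are scored as usual in both genotypes. The outer zone never contributes a diameter, so I need no extra category or later cohort. I'll outline the fibres as planned and compare the per-mouse diameters between genotypes.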